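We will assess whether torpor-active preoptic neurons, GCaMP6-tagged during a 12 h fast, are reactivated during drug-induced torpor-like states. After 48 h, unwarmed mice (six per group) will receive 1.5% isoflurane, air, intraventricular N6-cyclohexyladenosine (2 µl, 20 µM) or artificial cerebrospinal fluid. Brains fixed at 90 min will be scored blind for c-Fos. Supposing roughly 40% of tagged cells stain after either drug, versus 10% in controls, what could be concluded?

The c-Fos protein induced by the original fast should have faded well before 48 h, whereas 90 min is a suitable time to capture a new response. Air and artificial cerebrospinal fluid controls account for handling and infusion, and blind scoring protects the counts. Each drug will be compared with its own control, using the mouse as the unit of analysis.

Because the animals are unwarmed, some staining could be a response to falling body temperature. That would matter if we were claiming that the drugs excite these neurons directly, or that the neurons cause the cooling. Our question is whether they are active during the torpor-like state, and cooling is part of that state, so warming the mice would remove something we intend to study.

If the roughly fourfold increase is consistent across animals, we will conclude that a substantial subset of the preoptic neurons tagged during fasting is reactivated during both the isoflurane-induced and the N6-cyclohexyladenosine-induced states, with about 40% positive against a 10% baseline.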